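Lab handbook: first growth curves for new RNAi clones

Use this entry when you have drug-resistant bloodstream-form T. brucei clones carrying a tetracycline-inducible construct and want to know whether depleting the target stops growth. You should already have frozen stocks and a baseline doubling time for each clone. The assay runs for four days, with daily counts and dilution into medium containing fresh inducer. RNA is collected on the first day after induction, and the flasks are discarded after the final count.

A hasty curve drawn from raw densities would make growing cultures look stalled, because it would leave out the daily dilutions. Plot cumulative growth, and use the standard 1 µg/ml tetracycline.

That dose becomes a concern when cells are washed and tested for recovery, since carryover may prolong the knockdown. Such experiments call for doxycycline, titrated around 300 pg/ml to the lowest fully arresting concentration. Here the inducer is replenished until the flasks are discarded, so there is no reason to search for a minimum.

1. Grow at least two independent clones with selection drugs and tetracycline-free serum. Independent clones help expose clone-specific effects, and the serum prevents unintended induction.
2. Split each into two flasks at 1×10^5 cells per ml. Starting from one culture gives the pair the same history.
3. Add 1 µg/ml tetracycline to one flask and an equal volume of solvent to the other. A generous dose keeps the inducer from limiting knockdown.
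4. Count every 24 hours and dilute growing cultures back to the starting density, maintaining tetracycline in the induced flask. Crowding would slow the control and conceal a difference.
5. Collect RNA from both flasks at 24 hours and measure the target against a stable reference transcript. Normal growth tells you little if the message was never depleted.
6. Multiply each density by the product of all preceding dilution factors, and plot the result on a logarithmic axis. Changes in growth rate then appear as changes in slope.
7. Repeat with fresh cultures to establish that the timing and severity are consistent.

Report a reproducible plateau, accompanied by transcript loss, as growth arrest under continuous knockdown.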